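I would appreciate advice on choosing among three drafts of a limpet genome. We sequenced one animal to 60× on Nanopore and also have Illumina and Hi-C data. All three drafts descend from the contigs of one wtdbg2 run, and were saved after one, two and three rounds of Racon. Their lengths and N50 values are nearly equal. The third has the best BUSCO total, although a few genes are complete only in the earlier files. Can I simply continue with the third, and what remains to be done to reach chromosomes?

Yes, continue with the third. Discarding a lower-scoring draft can be costly when it was assembled separately with a different seed type. Ordinary and homopolymer-compressed k-mers probably find different overlaps, so such runs can contain different genes and bridge each other's gaps, making a merge worthwhile. Your files all come from one run and share its joins and breaks. Racon revises the bases within contigs without connecting them. The few genes that change status most likely reflect small insertions or deletions that disturb gene prediction, and short-read polishing is the remedy for those.

1. Confirm that all three BUSCO scores came from the same version, lineage dataset and settings. If so, archive the first two files.

2. Map the Illumina reads to the third draft and run Pilon. Three rounds are a reasonable starting plan, with the reads remapped each time.

3. Repeat BUSCO. Expect many of the fluctuating genes to become complete as frameshifts are corrected, and inspect the read alignments at any that concern you.

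4. Map the long reads, plot the coverage histogram, and purge haplotigs using cutoffs taken from your own peaks. Duplicated BUSCOs should fall while overall completeness holds nearly steady. A marked loss of genes suggests that you have purged too much.

5. Compare Illumina k-mers with the purged contigs. Homozygous k-mers that are absent point to missing sequence or remaining errors, while single-copy k-mers present twice point to retained haplotigs. About half of the heterozygous k-mers should be absent from a haploid representation.

6. Scaffold with the Hi-C reads, examine the contact map, and break or reorient any joins that it contradicts.

7. Report total size, contig and scaffold N50, BUSCO completeness and duplication, and the fraction of sequence placed in chromosomes.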